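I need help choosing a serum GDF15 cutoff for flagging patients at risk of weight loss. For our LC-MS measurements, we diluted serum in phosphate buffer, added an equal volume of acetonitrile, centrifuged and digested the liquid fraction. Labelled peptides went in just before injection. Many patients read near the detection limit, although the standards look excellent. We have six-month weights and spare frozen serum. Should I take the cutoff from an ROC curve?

An ROC curve is the usual route, but here it could give you a cutoff shaped by extraction losses. Phosphate makes small proteins precipitate at lower acetonitrile percentages, and your 50% mixture leaves extra albumin dissolved. Peptides added afterwards cannot correct for GDF15 discarded in the pellet.

Repair the preparation first, above all by replacing the buffer with water. Combine 100 µL of serum, 100 µL of pure water and 300 µL of acetonitrile to reach 60%. Bath-sonicate for 10 minutes at 20 °C, spin at 12,000 × g for 10 minutes, and vacuum-dry the supernatant for digestion.

Evidence for the salt effect is only qualitative, so try 45–70% in five-point steps on pooled serum. Examine both fractions by stained gel and GDF15 immunoblot, and take the lowest percentage that clears albumin and retains GDF15. Measure recovery with intact protein spiked before and after precipitation. Levels near 1 ng/mL may also need size exclusion.

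Once replicate preparations agree well enough, remeasure the patients and build your curve.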